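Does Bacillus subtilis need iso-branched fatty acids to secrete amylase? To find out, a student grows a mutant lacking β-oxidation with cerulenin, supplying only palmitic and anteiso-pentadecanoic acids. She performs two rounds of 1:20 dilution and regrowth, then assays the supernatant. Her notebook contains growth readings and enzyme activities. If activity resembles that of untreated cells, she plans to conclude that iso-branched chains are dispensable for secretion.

**1. Would normal activity justify her conclusion?**

No, because she has not shown that iso-branched chains are gone. The predicted remainder, 20^(-2) or 0.25%, holds only if production ceased completely at once. Removal can lag well behind that prediction, so leftover chains might be supporting secretion.

**2. What must she do before repeating the assay?**

She should set an acceptable residual level, measure fatty acid methyl esters by GC/MS after every round, and continue until iso-branched chains fall below it. She should also analyze the very culture she assays. Five to eight rounds is a sensible allowance for clearance and adaptation, but it has little evidence behind it, and her own profiles must determine when to stop.

**3. Which control should accompany each round, and what does it establish?**

She needs cells given cerulenin without fatty acids. Growth shows that inhibition has failed and calls for fresh, retitrated cerulenin. An absence of growth shows that the drug prevents unsupplemented growth, but cannot prove that the cells make no iso-branched chains.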